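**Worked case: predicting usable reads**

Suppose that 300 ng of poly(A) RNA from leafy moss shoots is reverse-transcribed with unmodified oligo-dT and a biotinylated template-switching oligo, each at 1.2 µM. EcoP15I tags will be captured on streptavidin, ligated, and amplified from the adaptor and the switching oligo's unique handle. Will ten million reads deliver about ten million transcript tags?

The estimate treats one component as a passive helper, although it shares a tube with an active enzyme. Enzymes can process helpers as well as targets, producing imitations of the desired molecule. In crystallography, a kinase meant for a peptide probably also phosphorylates the attached linker, which can then occupy the peptide's binding site.

The helper here is the oligo-dT primer. Reverse transcriptase may copy through it and continue onto the switching oligo, picking up what capture and PCR select for. Whatever the true mechanism, byproducts containing primer sequence can appear. Ten million is therefore likely to be an overestimate, by an unknown margin, and rare transcripts may be undersampled.

To suppress the byproducts, synthesise the primer with 5′ biotin-TEG, followed by the EcoP15I site and twenty Ts, and use biotin-TEG on the switching oligo too. Poly(A) ends then bind streptavidin but, having no handle, should not multiply exponentially. Set the final depth after measuring the fraction of raw pilot reads containing primer sequence on either strand.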